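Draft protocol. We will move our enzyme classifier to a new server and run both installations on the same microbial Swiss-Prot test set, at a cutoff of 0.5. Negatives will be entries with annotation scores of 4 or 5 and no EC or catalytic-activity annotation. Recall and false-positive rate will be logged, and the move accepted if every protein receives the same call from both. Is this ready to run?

Comments. The negative label rests on missing information. Labels made that way admit unrecognized positives, whose correct detection is then scored as error. Even well-annotated Swiss-Prot entries can record catalysis only in other fields, so the logged rate may well be inflated. To interpret it, you would need to grade the negatives by their remaining annotations.

That distortion matters when a decision compares predictions with labels. Yours compares predictions with each other, and relabeling any protein would neither create nor remove a disagreement. The plan can run as written.

1. Freeze the sequences, model weights and cutoff.
2. Run both installations and match their outputs by accession.
3. Accept the move if all calls agree, and otherwise trace the differences.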